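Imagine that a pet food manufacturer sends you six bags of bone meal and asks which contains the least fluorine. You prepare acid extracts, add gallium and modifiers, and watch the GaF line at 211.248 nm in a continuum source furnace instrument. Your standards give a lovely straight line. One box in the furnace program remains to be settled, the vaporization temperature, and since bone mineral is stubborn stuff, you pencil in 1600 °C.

Rub that out and start near 1300 °C. With excess gallium and modifiers, your molecule already forms well there. Go hotter and bone's ingredients work against you. Calcium probably atomizes and steals fluorine as CaF, so expect roughly 20% less at 1600 °C. Meanwhile, phosphate's overlapping spectrum swells, pushing readings upward. Your clean standards experience neither. So scan standards and extracts from 1000 to 1600 °C, and settle just past the signal peak. That percentage is thinly supported, so check known fluoride with and without each interferent yourselves.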